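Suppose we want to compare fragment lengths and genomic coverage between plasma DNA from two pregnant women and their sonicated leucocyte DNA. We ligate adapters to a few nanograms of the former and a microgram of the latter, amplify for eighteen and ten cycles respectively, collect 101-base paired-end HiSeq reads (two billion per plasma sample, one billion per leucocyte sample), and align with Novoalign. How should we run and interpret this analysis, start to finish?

We can compare fragment lengths, but cannot read raw coverage differences as biological. We trim adapters, align, retain uniquely mapped proper pairs, remove duplicates and measure insert sizes. Plasma should peak near 166 bases, reflecting nucleosome protection, whereas leucocyte lengths reflect sonication. We then correct each library for GC content and compare coverage at matched unique depth. This matters because plasma has hundreds of times less input and eight extra PCR cycles, producing more duplicates and greater loss of GC-extreme regions. Those biases barely shift the length peak, but they distort coverage and track sample type exactly. We therefore confirm remaining differences against leucocyte libraries made from a few nanograms with eighteen cycles.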